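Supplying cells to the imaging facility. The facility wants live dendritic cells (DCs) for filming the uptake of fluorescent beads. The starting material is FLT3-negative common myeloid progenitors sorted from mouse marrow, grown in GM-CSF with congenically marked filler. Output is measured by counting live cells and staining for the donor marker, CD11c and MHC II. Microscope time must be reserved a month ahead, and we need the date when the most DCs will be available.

1. Reserve the microscope for the third week, provisionally days 16–21. These progenitors are slow, like granulocyte-monocyte progenitors (GMPs), whose DCs peak after week two. The customary harvest at days 6–9 mainly catches DCs from monocyte-dendritic cell progenitors, which peak by about day 7.
2. Seed 500–1,000 progenitors with 50,000 filler cells per well, and renew half the GM-CSF medium every three to four days. The culture must last 21 days, and sparse DCs after one week are no reason to abandon it.
3. Use the month's wait to count pilot wells on days 7, 14, 17 and 21, because only one laboratory's work supports this timing. Time the real culture by the maximum of live cells × donor fraction × DC fraction among donor cells, since percentages alone can hide cell loss.
4. Pipette gently and sort live, donor-marked, CD11c+ MHC II-high cells. This excludes macrophages, which also swallow beads.
5. Record CD32b, checking that the Fc block does not mask it. Late GMP-derived DCs are mostly positive, but only the congenic marker establishes donor origin.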